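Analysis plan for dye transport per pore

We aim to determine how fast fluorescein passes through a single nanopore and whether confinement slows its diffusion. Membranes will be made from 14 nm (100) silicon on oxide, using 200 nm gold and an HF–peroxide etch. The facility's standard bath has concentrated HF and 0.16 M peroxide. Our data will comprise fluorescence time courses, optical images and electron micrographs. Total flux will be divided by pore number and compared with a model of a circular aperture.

The model requires round openings, so membranes from the standard bath will not be used. Although that bath is HF-rich enough for straight pores in bulk wafers, its oxidant level lets large particles migrate across a thin film. The resulting slits are narrower than 10 nm but can be micrometers long, and a few could dominate the flux and hide any slowing.

We will instead request 20 mM peroxide in 19 M HF, freshly prepared from water, 49% HF and 30% H2O2 (160:320:1 by volume). Staff will protect backside oxide and apply 10–20 µL for about a minute, under full precautions against fatal HF exposure.

Because this recipe has only qualitative support, each batch must pass a shape check before fitting. SEM fields spanning several micrometers must lack slits, and oxide undercuts must appear circular by differential interference contrast. Failed batches will be remade with half the peroxide and unchanged HF.

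For accepted batches, flux per pore will equal total flux divided by the number of undercuts marking open channels. Model diameters will come from TEM.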